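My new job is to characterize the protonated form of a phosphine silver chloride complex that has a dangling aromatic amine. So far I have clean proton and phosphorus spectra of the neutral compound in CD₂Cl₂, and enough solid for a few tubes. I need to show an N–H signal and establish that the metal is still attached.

Whether silver stays on phosphorus depends on the acid's anion. Triflic acid can give phosphonium salt and solid AgCl even cold, and HBF₄, though untested, probably would too. I will add one equivalent of HCl over dry ice, since chloride apparently retains silver as a soluble dichloride. If ³¹P is featureless at −70 °C, I will try −60 °C and then −50 °C, seeking a doublet under proton decoupling. Going warmer risks decomposition. The precedent is narrow, so I will recool and check that my spectrum is unchanged.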